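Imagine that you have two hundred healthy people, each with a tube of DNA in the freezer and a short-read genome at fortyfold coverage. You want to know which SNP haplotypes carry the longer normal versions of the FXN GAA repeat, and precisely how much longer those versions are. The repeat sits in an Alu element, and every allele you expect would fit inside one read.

Now, fitting inside a read does not guarantee a correct call. Here, standard callers can disagree with long-read amplicons in most of the very carriers you care about, and their longer allele can vanish entirely.

So amplify the repeat and sequence it deeply by nanopore, with one basecalling model throughout. Will thousands of reads make the counts exact? No, because bias survives averaging. Size a subset independently before making that claim. Take your haplotypes from the short reads, and take everybody's repeat lengths from amplicons.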